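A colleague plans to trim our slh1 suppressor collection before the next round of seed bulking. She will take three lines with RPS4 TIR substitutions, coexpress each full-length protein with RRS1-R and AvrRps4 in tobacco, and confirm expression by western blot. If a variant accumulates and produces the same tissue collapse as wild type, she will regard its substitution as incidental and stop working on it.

The stopping rule needs revision. The suppressor-derived variants A38V and L101F would meet both of her criteria, yet each abolishes the death triggered by RPS4's TIR domain on its own. A western blot cannot expose this, because both accumulate normally.

She should also infiltrate each substitution as a GFP fusion of residues 1–250, without partner or effector, alongside the wild-type fusion. She can blot after two days and score after three. Any fusion that is present but inactive has lost isolated-domain autoactivity, and that allele should go forward for genetic confirmation.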